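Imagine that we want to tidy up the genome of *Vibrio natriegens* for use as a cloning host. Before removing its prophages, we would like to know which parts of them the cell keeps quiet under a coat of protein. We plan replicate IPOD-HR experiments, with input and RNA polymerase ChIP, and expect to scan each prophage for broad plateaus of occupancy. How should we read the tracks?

Think about where the numbers come from. We crosslink cells, fragment their DNA and extract with phenol-chloroform. We then sequence the DNA at the interphase and compare it with input. The score therefore measures recovery in that layer, from which we infer occupancy.

Now, in a relative, *Vibrio cholerae*, there is at least one strain in which some long, quiet regions come out depleted. This happens during exponential growth in rich medium, without rifampicin. These regions tend to be AT-rich, they include acquired DNA, and many coincide with binding by the silencer H-NS. Look only for plateaus and you walk straight past them. Will our prophages do the same? We have to find out, and one positive prophage won't settle it, because a genome can contain both classes.

So first, call extended domains on both sides of zero, and keep two lists.

Second, and spend your time here, examine the valleys, starting with any island known to be silenced. Line up each replicate's signal before polymerase subtraction with input and polymerase. Is the valley there every time? Is the input well covered? Is polymerase low? Three yeses give you a candidate silenced region, though you haven't yet shown a protein on it. With even one no, don't read binding into that valley.

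Third, compare each list's AT content with the DNA belonging to neither. Judge the difference against 1,000 random placements of the domains, holding their number and lengths fixed and keeping them off the other class.

Fourth, bring in silencer ChIP-seq and polymerase maps from a silencer deletion, if they exist. Keep the wild-type boundaries and look at domains one at a time. In *V. cholerae*, removing H-NS increases polymerase in some domains of either sign, while the typical domain doesn't budge. You need that outside evidence to name a protein.

For our cloning host, then, we will mark both the plateaus and the valleys that earn three yeses on every prophage map.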